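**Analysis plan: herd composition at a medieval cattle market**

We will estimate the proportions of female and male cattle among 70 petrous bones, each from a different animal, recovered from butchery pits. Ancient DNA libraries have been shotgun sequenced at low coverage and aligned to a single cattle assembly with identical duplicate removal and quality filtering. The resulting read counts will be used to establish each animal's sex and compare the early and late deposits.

Decision thresholds will be calibrated on this assemblage. An imperfect reference can depress X coverage in both sexes, so the human limits of 0.80 and 0.60 could selectively exclude cows and exaggerate the male share. The limits of 0.65 and 0.50 suggested for modern sheep on Oar_v4.0 will not be assumed to transfer either.

For each specimen, X reads per base will be divided by reads per base on each of the 29 autosomes. Rx will be the mean ratio, with a confidence interval of Rx ± 1.96 × SD/√29.

We will inspect the distribution for two modes before applying k-means (k = 2). The higher cluster will be interpreted as XX, even if well under 1.0, and should lie at approximately double the lower. A single mode will require known-sex controls.

Two separated thresholds will be fixed within the gap, retaining conventional values if the clusters match theory. Intervals entirely above the higher threshold will be scored female, those entirely below the lower male, and the rest undetermined. Specimens outside both clusters will be assessed for mixture or chromosomal abnormality.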